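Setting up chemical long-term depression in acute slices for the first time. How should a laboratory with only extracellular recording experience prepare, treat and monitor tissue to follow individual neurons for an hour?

I would establish the depression with field recordings first, then move to whole-cell recording, which follows one neuron's synaptic responses most directly.

Cut 300 to 350 µm hippocampal slices from three- to four-week-old mice in ice-cold, carbogenated sucrose solution. Recover them in ACSF for 30 minutes at 33 °C, then an hour at room temperature. Record at 30 °C and 2 to 3 mL/min, stimulating Schaffer collaterals every 20 seconds. After a stable 20-minute baseline, apply 20 µM NMDA for three minutes. Responses should vanish briefly, then settle roughly 20 to 40% below baseline. Time the washout with dye, since lingering NMDA kills cells.

Patching requires infrared optics, a patch amplifier, a stable manipulator and ideally a week with an experienced colleague. Use 3 to 5 MΩ pipettes containing potassium gluconate internal with ATP, GTP and 0.2 mM EGTA. Keep the baseline to ten minutes, record at −70 mV, and switch to current clamp during NMDA to allow depolarisation. Reject cells whose access resistance changes by more than 20%, and practise until untreated cells last an hour.

Plain washout can leave some neurons permanently depolarised. If you see this, or use adult mice, follow NMDA immediately with five minutes of the antagonist APV (100 µM) from a third, primed line. Early arrival can block the depression, so match the line delays. Give controls the APV too.

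Sharp electrodes avoid dialysis and may suit your existing rig, while two-photon imaging of sparsely labelled neurons is better for following spines. For mGluR-dependent depression, substitute 50 µM (S)-DHPG for five minutes. Either way, interleave untreated slices.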